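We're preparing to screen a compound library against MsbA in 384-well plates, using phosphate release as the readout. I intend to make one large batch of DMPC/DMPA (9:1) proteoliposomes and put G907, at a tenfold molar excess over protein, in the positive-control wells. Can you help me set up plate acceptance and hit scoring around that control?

Each well's signal comes from ATP hydrolyzed by MsbA sitting in a bilayer, and your scoring window is the amount of that signal G907 removes. The bilayer affects this strongly. In POPE/POPG (4:1), a tenfold excess reduces activity. In your mixture, it takes some 300-fold to reduce it substantially, so your controls could barely separate even with excellent protein.

1. Postpone the large batch. Make small ones in both mixtures at the same lipid-to-protein ratio.

2. On a pilot plate, give each replicate wells of solvent and of 10-, 100- and 300-fold G907, with uniform solvent content, temperature and preincubation. Include protein-free blanks.

3. Choose POPE/POPG if it responds to much less compound. Keep DMPC/DMPA if both respond at the low end. If both fail, examine your G907 stock and detection assay.

4. Select a control dose that gives a wide window, since tenfold need not give complete inhibition. If you must use 300-fold in DMPC/DMPA, test for aggregates and damaged vesicles, as neither has been ruled out.

5. Calculate Z′ = 1 − 3 × (sum of the two control standard deviations) / (absolute difference between the control means). Accept plates at 0.5 or above.

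6. Score each well as 100 × (solvent mean − well signal) / (solvent mean − G907 mean), and retest compounds whose signals fall over three standard deviations below the solvent mean. Other compounds may or may not share G907's lipid dependence, so titrate hits in both mixtures.

Why does the control depend on the lipids? One plausible reason is delivery. G907 binds a site accessible from the membrane and appears to penetrate DMPC/DMPA less well. A less exposed site or lower affinity could also account for it.

You can proceed without resolving that. Run the pilot, and make the screening batch in POPE/POPG once it confirms the lower dose.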